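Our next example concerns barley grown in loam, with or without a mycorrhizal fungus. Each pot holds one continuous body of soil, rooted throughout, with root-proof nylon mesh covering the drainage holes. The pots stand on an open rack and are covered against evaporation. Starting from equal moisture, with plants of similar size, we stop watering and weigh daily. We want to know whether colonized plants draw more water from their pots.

These weight losses arise as water passes from soil to roots and out through leaves. Mesh can distort such comparisons when it separates roots from a soil compartment, because drying loam may lose contact with it and hyphae get credit for reconnecting the supply. Here, though, it only covers the drains. No soil water has to cross it to reach a root.

So go ahead and subtract. Calculate each pot's loss, taking one gram as one milliliter, and report the difference between treatment means with a confidence interval.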